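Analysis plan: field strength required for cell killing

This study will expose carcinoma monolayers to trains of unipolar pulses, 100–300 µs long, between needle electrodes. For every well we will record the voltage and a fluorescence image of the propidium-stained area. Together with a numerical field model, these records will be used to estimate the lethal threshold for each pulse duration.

Each lesion arises where the field, which weakens away from the needles, is strong enough to leave cells permeable to dye. Its extent peaks 2–4 hours after exposure and subsequently persists or diminishes, so late readings can inflate thresholds. At these durations, thin cathodes also release gas absent from the model.

We will therefore use a 1.2-mm cathode and 0.5-mm anode, 2.2 mm between centers, and apply 75 µM propidium at 2–4 hours. Threshold will equal voltage times this geometry's 1 V field at the border, measured from the anode center perpendicular to the electrode axis.

Are these measures certain to give the true threshold? No. Their support comes from a single mouse line in one medium, and outcomes differ across laboratories. Early staining would also underestimate the threshold if some stained cells later reseal. We will watch for gas at maximum charge and compare replicate early and 24-hour wells alongside unpulsed controls.

Persistent gas will prompt further widening, shrinkage an independent viability assay, and growth later staining. Otherwise, we will proceed as specified.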